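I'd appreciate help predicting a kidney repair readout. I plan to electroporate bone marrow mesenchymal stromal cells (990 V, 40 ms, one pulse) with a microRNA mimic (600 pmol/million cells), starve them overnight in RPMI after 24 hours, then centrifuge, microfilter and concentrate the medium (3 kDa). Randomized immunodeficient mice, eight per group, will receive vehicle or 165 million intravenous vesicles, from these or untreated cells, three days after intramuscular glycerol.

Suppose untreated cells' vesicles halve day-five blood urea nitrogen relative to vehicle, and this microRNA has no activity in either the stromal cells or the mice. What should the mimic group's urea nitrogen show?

With the microRNA inactive, I need to ask whether the delivery procedure changes what the mice receive. My first concern is that the pulse could alter the vesicles. It lasts 40 ms, membranes reseal over seconds to minutes, and most acute stress subsides over hours. Collection starts 24 hours later, after a medium change that discards early debris and detached cells. The harvested vesicles are therefore released by recovered cells and escape the aggregation that can occur when vesicles themselves are electroporated. Both preparations undergo the same starvation, and dosing at 165 million corrects for any lower yield. To erase the benefit, a lasting change would have to remove much of the potency per particle, which seems unlikely after one pulse and a day's recovery.

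Then I wonder about leftover mimic. The 600 pmol amounts to roughly 8 micrograms per million cells, or 360 million copies offered per cell, and a duplex of about 14 kDa would be retained by the 3 kDa concentrator. However, most stays outside the cells and leaves with the medium change. Even 1% carryover is only about 80 ng per million producer cells, very little for a systemic effect from rapidly cleared naked RNA.

The fraction that enters cells could compete with native microRNAs for Argonaute. But many existing complexes persist for days, comparable to the whole production period, and vesicles carry proteins, lipids and other RNAs as well. I'd expect a modest cargo shift at most, rather than loss of repair activity.

So I expect the mimic group's day-five urea nitrogen to be about half the vehicle value, indistinguishable from that of mice given untreated cells' vesicles. If vehicle reads 120 mg/dL, for example, both should be near 60, reflecting the vesicles' native activity.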